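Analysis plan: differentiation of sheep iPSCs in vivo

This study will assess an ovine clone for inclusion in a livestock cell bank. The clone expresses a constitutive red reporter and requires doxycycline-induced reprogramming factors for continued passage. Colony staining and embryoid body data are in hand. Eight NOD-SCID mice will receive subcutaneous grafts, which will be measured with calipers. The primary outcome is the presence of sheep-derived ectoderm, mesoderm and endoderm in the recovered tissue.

Tumor size will determine sampling, because dependent grafts can regress rapidly without induction, and early, prolonged withdrawal risks a false negative. Mice will drink 2 mg/mL doxycycline from injection until tumors approach 10 mm, within humane limits. Collection will follow seven days of plain water, or come earlier if daily measurements show the diameter halving or reaching 5 mm. A positive outcome requires βIII-tubulin, smooth muscle actin and SOX17, each in reporter-positive cells, alongside histology. This schedule rests on sparse porcine evidence, so regression curves will be plotted to check its suitability for sheep.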